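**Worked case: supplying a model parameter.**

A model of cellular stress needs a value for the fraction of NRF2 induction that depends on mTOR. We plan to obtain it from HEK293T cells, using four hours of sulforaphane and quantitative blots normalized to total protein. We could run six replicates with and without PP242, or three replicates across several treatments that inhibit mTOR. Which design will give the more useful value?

The first design equates the fraction lost under one blocker with its target's share. That share is inflated whenever the blocker also weakens another contributor, and replication merely makes the wrong number more precise. In neurons, blockers of T-type calcium channels also reduce the voltage spike that opens other channels, so the drop in calcium probably overstates what T-type channels carry.

Here the calcium drop corresponds to lost NRF2 induction. A second action of PP242 could put a strong mTOR dependence into the model where little or none exists.

The broader design is better. PP242 can eliminate induction in HEK293T even when Torin1, rapamycin and starvation preserve it, making an off-target action the leading explanation. NRF2's brief lifetime is no grounds for assuming mTORC1 dependence. Since laboratories report differing outcomes, test all four against vehicle with this activator. Use Torin1, initially at 250 nM, and PP242 at doses that depress phospho-S6K and phospho-4E-BP1 equally. For each treatment, calculate NRF2 with sulforaphane minus NRF2 without. If only PP242 reduces that difference, keep its value out of the mTOR term. If Torin1 agrees, treat the value as provisional until it is confirmed genetically.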